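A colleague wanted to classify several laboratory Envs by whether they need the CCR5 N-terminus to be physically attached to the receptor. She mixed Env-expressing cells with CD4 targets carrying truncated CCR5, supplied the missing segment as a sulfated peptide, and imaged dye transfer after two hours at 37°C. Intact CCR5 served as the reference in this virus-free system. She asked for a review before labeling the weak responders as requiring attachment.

The classification is premature, because an Env that assembles slowly with free peptide would earn the same label. Engagement of the truncated receptor seems to require hours after peptide binds, and at 37°C Env probably loses activity in the meantime. Poor users can be underestimated severalfold while good users shift less, which could change the categories.

She should repeat the panel with 200 μM peptide present from the start of a two-hour, fusion-arrested incubation. A late addition would forfeit the benefit, since the slow step does not advance without peptide. The temperature should be the warmest that blocks fusion with peptide present, roughly 27°C. Only the intact reference belongs near 18°C. Two hours at 37°C follow, still in peptide. Controls receiving saturating gp41 inhibitor just before warming should remain unmixed.

Taking F as fused cells divided by fused cells plus unfused effector-bound targets, she should calculate 100 × [F(truncated, peptide) − F(truncated, none)]/F(intact), with coreceptor densities matched or reported.

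Because this schedule has little support across Envs, each needs its hold extended to a plateau. Substantial rescue would show that attachment is dispensable under favorable conditions, though it would not establish efficiency at body temperature.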